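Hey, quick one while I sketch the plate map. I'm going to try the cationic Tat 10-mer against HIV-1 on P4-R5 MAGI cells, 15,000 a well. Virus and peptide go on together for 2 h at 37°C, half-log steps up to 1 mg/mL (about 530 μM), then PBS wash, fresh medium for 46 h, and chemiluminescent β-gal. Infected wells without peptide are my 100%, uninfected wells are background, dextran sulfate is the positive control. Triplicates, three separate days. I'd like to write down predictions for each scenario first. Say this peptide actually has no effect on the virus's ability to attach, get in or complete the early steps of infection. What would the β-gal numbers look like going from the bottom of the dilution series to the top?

The signal requires incoming virus to integrate and make Tat, which activates the cells' LTR-driven β-galactosidase gene. If attachment, entry and the early steps are unaffected, equal numbers of cells become infected at every dose. Any change must then come from cell health or from the reporter itself.

Toxicity is the first candidate, since cationic peptides can damage membranes and injured cells may detach during washing. A convincing false inhibition curve would require losing a substantial share of the cells or their synthetic capacity. However, the short Tat basic peptide lacks the hydrophobic face of strongly lytic peptides and is generally well tolerated over brief exposures. With only 2 hours of contact, major loss is unlikely, although 530 μM is high enough to justify a parallel viability row.

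The second candidate is interference with transactivation. The peptide enters cells and corresponds to Tat's TAR-binding region. It lacks the activation domain, so it should not switch the reporter on, but it could in principle compete with viral Tat. To do so, enough would have to remain intact and free in the nucleus when Tat accumulates, roughly 12 to 24 hours after infection and onwards. An ordinary L-peptide rich in arginine and lysine is readily degraded, and what remains is largely trapped in endosomes or bound to other nucleic acids. It would also be competing against the much tighter Tat–cyclin T1 complex. Substantial suppression so long after washout is therefore unlikely.

The prediction is a flat line at about 100% of the infected control from the lowest dose to the highest, within ordinary well scatter, with uninfected wells at background and dextran sulfate strongly inhibitory. A reproducible, dose-dependent fall with intact viability would argue against this scenario, and could be checked by giving the same 2-hour peptide pulse after entry is complete.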